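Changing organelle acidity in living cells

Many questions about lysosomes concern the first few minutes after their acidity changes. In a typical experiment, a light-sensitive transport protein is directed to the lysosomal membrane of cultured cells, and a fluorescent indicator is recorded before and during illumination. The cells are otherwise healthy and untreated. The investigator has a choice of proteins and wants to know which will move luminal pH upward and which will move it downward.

The important detail is that the cells are untreated, so their V-ATPase is still pumping. An opsin's effect is the net result of its own current and the pump's response, and cannot be read from its permeability. Thus the proton-conducting channel ChR2 acidifies lysosomes, raising their pH only when the pump is blocked. One unproven explanation is that cation efflux lowers the opposing voltage enough for extra pumping to exceed the leak.

To raise pH without inhibitors, use the chloride pump NpHR3.0. Coexpress its mCherry-tagged lysosomal form with lysosomal pHluorin, stimulate at 594 nm, and image under dim 488 nm light. Fluorescence climbs over one to three minutes.

To lower pH rapidly, substitute lysosomal ArchT. Dimming takes about 30–80 seconds in cells pretreated for two hours with 1 µM bafilomycin, but is difficult to detect in resting lysosomes, where pHluorin is already quenched. Alternatively, activate ChR2 at 488 nm, which acidifies over roughly 70–150 seconds. Because pHluorin excitation would open this channel, use pHrodo Red dextran (10 µg/ml for six hours, followed by a one-hour chase), which grows brighter with acidity.

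In each case, subtract background and normalise to the prestimulation signal, giving F/F0. Choose the least light that produces a clear change while leaving tag-and-reporter controls flat. Absolute pH requires calibration.

Establish direction before interpreting any downstream event. Nuclear TFEB and mTOR inhibition, for example, follow ChR2 activation despite the initial acidification. An unexpected direction that reverses in bafilomycin implicates V-ATPase. DQ-BSA provides slower corroboration, with degradation reduced by NpHR3.0 and enhanced by ArchT or ChR2. Plasma-membrane and nonconducting controls address location and ion flow, but leave pH entangled with voltage and other ions.

These directions rest on limited evidence from HEK293T cells. They should be measured afresh in other cell types and wherever the pump is impaired.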